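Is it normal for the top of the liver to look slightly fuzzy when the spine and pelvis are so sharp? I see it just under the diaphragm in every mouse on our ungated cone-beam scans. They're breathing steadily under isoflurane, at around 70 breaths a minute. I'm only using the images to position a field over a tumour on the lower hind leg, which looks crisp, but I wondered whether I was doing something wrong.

Yes, that's normal, and you aren't doing anything wrong. The diaphragm and the top of the liver move by a millimetre or so with each breath. An ungated scan collects projections over many breaths, so the reconstruction averages those positions into a soft edge. It shows most at the liver dome because dense tissue meets air-filled lung there. The spine and pelvis barely move, and their sharpness tells you that the mouse is staying put and the scanner is reconstructing properly.

It makes no difference to a field on the lower hind leg, which is well away from that motion, as your crisp tumour outline confirms. A steady 70 breaths a minute is also reasonable under isoflurane, so I wouldn't deepen the anaesthetic to tidy up the picture. Gating would only add time and often imaging dose. It becomes worth considering, along with a motion margin, if you later treat or measure something in the lung, liver or upper abdomen.

Carry on with your current settings. For this target, the effort is better spent taping the foot gently in the same position each time, with the leg drawn away from the body so that the abdomen and tail stay out of the beam. Keep the tape loose enough to preserve blood flow, since a constricted leg can make the tumour hypoxic and less radiosensitive.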